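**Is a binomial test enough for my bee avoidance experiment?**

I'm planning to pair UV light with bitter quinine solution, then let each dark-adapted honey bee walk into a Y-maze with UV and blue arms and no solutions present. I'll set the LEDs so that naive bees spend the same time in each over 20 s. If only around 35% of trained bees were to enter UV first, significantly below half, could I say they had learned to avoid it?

**Best answer**

You would be reporting as learned avoidance roughly what naive bees do anyway. When UV and blue are matched on time over 20 s, about a third of walking honey bees go into UV first. In bees new to both colours, UV moves ahead about midway, which is why the totals look fair.

Since you will score first entry, set the LEDs by first entry. Fix the trial length and count choices at several intensity ratios. More UV is the sensible starting point, although it isn't a proven cure and may leave bees spending extra time there. Recheck your chosen setting in fresh bees, looking separately at first choices and at occupancy each second. You need about 70 to 100 bees to detect a 2:1 imbalance.

Above all, replace 50% with a measured control. Show that group the same lights, equally often and for equally long, without pairing them with quinine, because mere exposure reduces time in a familiar colour. Compare the groups' first-entry counts with Fisher's exact test, and claim avoidance only if trained bees choose UV less often than controls.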